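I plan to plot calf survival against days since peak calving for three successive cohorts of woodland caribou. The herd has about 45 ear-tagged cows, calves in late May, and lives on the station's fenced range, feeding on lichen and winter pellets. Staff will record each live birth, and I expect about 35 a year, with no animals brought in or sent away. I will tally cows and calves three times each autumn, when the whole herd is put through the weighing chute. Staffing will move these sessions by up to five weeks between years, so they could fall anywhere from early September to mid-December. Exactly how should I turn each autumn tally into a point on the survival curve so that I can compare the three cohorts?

Should I use calves per hundred cows, as is usual for caribou? That ratio is meant for wild herds, where births are unknown and only some animals are seen. It tracks survival only if birth rates are comparable and cow numbers hold steady. Here a cow's death would make calf survival appear to rise, and a poor calving year would look like mortality. With births recorded and every animal counted, I can calculate survival directly.

Could a missing calf be alive elsewhere, or an extra one have joined? The fence, the absence of transfers and the whole-herd count dispose of both. Could I mistake a large December calf for a cow? That is unlikely when cows are tagged and each animal is weighed.

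Do the shifting dates spoil the comparison? They would if I treated each year's first session as equivalent, since the calves could differ in age by five weeks. Plotting actual elapsed days handles that. Individual birthdays will scatter around the peak, but caribou calve closely enough together for this to matter little by autumn.

How fine a difference could I see? One calf is 1/35, or about three percentage points. The fraction is exact for that cohort, but as an estimate of underlying survival, a value of 0.7 has a standard error of √(0.7 × 0.3/35), about 0.08. Small gaps between years will therefore mean little.

What would I plot, then? For each session, y is the number of calves alive divided by that year's total live births, and x is the session date minus that year's peak calving date, defined consistently as the median birth date. The cow tally stays out. I would start each cohort at a nominal 1 on day zero and compare cohorts at the same elapsed day, where survival must lie between the tallies on either side. I expect level or gently falling autumn curves, and I am confident that they will measure cohort survival.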